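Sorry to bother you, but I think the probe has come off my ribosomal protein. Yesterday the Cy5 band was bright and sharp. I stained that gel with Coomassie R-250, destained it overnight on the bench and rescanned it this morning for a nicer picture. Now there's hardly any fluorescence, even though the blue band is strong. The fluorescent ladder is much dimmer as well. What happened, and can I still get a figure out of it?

Your probe is probably still attached. The ladder faded too, which points to Coomassie quenching the Cy5, perhaps with some bleaching from a night in the light.

Use yesterday's scan if you saved it, ideally the raw file, beside today's Coomassie image as the loading control. That is the standard presentation, and adjusting contrast evenly across the image is fine.

If you didn't save it, further destaining in the dark may recover some signal, but I wouldn't quantify it. Rerunning leftover sample, or repeating the labelling, is more reliable. Scan that gel at final figure resolution, check that the band isn't saturated, and only then stain it.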